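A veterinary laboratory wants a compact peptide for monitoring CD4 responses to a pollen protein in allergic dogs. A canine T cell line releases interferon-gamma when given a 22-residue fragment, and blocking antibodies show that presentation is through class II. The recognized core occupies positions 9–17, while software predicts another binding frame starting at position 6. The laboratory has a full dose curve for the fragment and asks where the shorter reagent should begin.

Cytokine release reflects peptide displayed in the recognized frame. Trimming can remove a rival frame, but it also removes residues that may support the recognized one. That support can be worth severalfold in potency and depends partly on side chains, so glycines cannot fully supply it. The loss can exceed the gain.

Therefore, start four residues before the core: 9 − 4 = 5. Keep positions 5–8 native, including the rival anchor.

This default comes from limited mouse evidence. Titrate starts at 5, 6 and 7 against the fragment, with matching C-termini, accepting only those that repeatedly preserve EC50 and maximum.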